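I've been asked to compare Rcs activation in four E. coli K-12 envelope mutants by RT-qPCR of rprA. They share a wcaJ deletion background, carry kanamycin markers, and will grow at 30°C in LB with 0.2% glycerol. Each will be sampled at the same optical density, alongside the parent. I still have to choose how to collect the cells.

Growth stage might confound the comparison, but sampling at matched density addresses that.

Centrifuging makes my readout conditional on something besides expression, namely that cells sink. Conditions like that can hide positives, much as an isotope exchange assay misses working enzymes, probably because they scarcely run backwards as it requires. In colanic acid producers, strongly activated cells can look unimpressive on plates and stay in the supernatant, probably because their capsule remains anchored.

But that requires capsule. WcaJ starts colanic acid synthesis, and all these strains lack it. However active Rcs becomes, they have none of that polymer to keep them suspended, while rprA still reports the signalling.

I'll use the ordinary harvest: add RNA stabiliser, pellet the cells, discard the supernatant and extract. Then I'll normalise rprA to 16S rRNA and to the parent.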